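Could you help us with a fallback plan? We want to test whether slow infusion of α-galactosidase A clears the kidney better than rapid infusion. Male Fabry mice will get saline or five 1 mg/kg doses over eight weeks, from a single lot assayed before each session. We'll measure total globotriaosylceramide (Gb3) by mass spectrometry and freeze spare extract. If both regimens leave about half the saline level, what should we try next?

Most people would suspect deteriorating enzyme, but your assay before each session covers that.

I would look first at the readout, which rolls distinguishable things into one number. If only some of them move in the expected direction, a large selective effect passes for a mediocre general one. Plant biologists see this with fluridone, which increases branching on a seedling's older root and reduces it on newer root, so that the overall count may hardly change.

Your mixture has a stationary part instead of an opposing one. In Fabry mouse kidney, the enzyme lowers non-hydroxylated Gb3 and leaves the mono- and di-hydroxylated forms almost intact. Two totals near half could therefore conceal quite different clearance, and you might wrongly decide that infusion rate is irrelevant. Nor would they prove poor delivery, since those forms might be either hard to reach or hard to hydrolyse.

Before dosing more mice, rerun the spare extracts for species with zero, one and two extra hydroxyls, spanning C16 to C26. Normalise to internal standard and protein, and sum by class for each mouse. Compare the regimens on non-hydroxylated Gb3, where any difference should be plainer, and give each hydroxylated class its own percentage of saline.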